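Does treating a population mean treating every cell? When cultures receive three or more premixed plasmids, many cells expressing one fail to express them all, for reasons still unknown. Trusting a single marker includes these cells in the average and makes the full combination look less productive than it is.

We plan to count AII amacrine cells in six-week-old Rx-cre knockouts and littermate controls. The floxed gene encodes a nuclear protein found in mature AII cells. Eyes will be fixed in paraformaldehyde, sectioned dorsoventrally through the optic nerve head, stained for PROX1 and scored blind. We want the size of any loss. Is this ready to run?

The plan lets one indicator vouch for every cell, so unaffected cells can enter the count unnoticed and reduce the effect. Genotype is our single marker, and unrecombined cells are our incomplete transfectants. We would underestimate the loss.

Here the gaps can be regional: Rx-cre can delete completely in nasal retina while leaving dorsoventral sections mosaic. Amend the plan first.

1. Mark orientation before enucleation, and record left or right.
2. Map the target protein in oriented wholemounts. The nasal bias comes from one colony, so follow our map if it differs.
3. Cut nasotemporally, through or near the optic nerve head.
4. Compare nasal fields with matched controls, reporting temporal fields separately.
5. Co-stain remaining AII cells for the protein, and score positive ones as having escaped deletion.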